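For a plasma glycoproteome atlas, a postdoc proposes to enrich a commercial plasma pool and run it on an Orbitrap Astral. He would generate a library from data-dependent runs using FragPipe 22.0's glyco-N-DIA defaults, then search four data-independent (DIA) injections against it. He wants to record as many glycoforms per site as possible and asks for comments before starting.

The search strategy should change. Almost half of the glycopeptides he identifies will never enter that library, making them invisible to his DIA analysis. An export limited to UniMod glycans is one possible, unconfirmed explanation.

Searching DIA directly in Byonic delivers about twice the unique matches, although a smaller database and different error control may account for part of the gain. DIA-Umpire followed by MSFragger reaches only about a quarter of Byonic's count.

He should set 3 Th windows across m/z 955–1655 and fragment at 30% normalized collision energy. Byonic 5.5.2 should search plasma proteins with up to two precursors per scan calculated from MS1, allowing 10 ppm precursor and 20 ppm fragment error. Atlas entries should pass a 1% peptide false discovery rate in at least two of the four injections, and notable glycans need their Y ions and monoisotopic peaks inspected.

Since Byonic misses roughly 40% of library hits, he should keep those as a supplement and make the direct search the foundation of the atlas.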